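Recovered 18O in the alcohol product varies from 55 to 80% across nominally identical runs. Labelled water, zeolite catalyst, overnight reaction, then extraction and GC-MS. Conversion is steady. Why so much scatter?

Most likely, varying amounts of ordinary water are diluting your label. That would change the enrichment while leaving conversion steady. I'd consider these causes, in order:

1. The zeolite brings its own water. It can hold 10 to 20% by weight and rehydrates within minutes in air. In 100 mg, that is up to 20 mg, a lot beside 50 µL of labelled water. Dry it under vacuum at about 350 °C with a slow ramp, if it tolerates that, and transfer under dry gas. Dry the solvent and glassware too, and aliquot the labelled water into sealed vials.

2. The label washes out during workup. Tertiary, benzylic and allylic alcohols can exchange with water over acid sites, although simple primary ones rarely do. Cool and filter off the catalyst before adding anything aqueous, and keep the timing fixed.

3. The GC-MS ratio is unreliable. Alcohols often give weak molecular ions, and overloading distorts ratios. Use an ion that retains the oxygen, integrate both isotopologues over the whole peak, and correct against an unlabelled standard. Silylation helps if the alcohol dehydrates in the inlet.

4. The framework exchanges oxygen with the water. Even in hydrophobic, pure-silica zeolites, liquid water starts breaking and re-forming Si-O-Si bonds within hours at room temperature. This matters overnight when there is little water relative to catalyst, since 100 mg of zeolite holds about as much oxygen as 60 µL of water, though only part will exchange. Use more labelled water or stop as soon as conversion levels off, and keep the stirring and reaction time the same between runs.

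Start by reinjecting your highest and lowest extracts three times each, plus a tenfold dilution. If each agrees within a point or two, the measurement is fine. Next, split one reaction, working up half by dry filtration and half as usual. A difference implicates the workup. If they match, run triplicates from one freshly dried catalyst batch, which should tighten the spread if moisture is responsible.

Should drying be impractical, equilibrate the zeolite at fixed humidity, measure its water content by TGA and correct for the dilution. Aim for at least 20 times as much labelled water as adsorbed water, which keeps that dilution below about 5%.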